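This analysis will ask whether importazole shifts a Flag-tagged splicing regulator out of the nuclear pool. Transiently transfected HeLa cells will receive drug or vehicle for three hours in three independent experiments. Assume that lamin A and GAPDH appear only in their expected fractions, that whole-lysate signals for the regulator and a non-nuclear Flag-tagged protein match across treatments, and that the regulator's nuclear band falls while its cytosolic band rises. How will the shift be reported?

The matching whole-lysate signals settle how these fractions should be read. In transiently transfected human cells, a three-hour importazole exposure can reduce tagged protein in both compartments, and nuclear loss then overstates the import defect. That outcome differs between laboratories, which is why totals need checking in the system at hand. Here that check is already satisfied for both constructs. The markers also show clean fractions, so the opposing changes reflect where the regulator is located.

We will normalize nuclear Flag to lamin A and cytosolic Flag to GAPDH, using exposures within the linear range. Each treated value will be divided by the vehicle value from the same experiment. We will show all three nuclear and cytosolic fold changes, together with their means and spread. The whole-lysate blots, total-protein stains and fraction markers will appear beside them so that readers can verify the basis of the interpretation.

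No adjustment for a general decline is required. We will report a reproducible nuclear decrease with a cytosolic increase as redistribution of the regulator, consistent with impaired import.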